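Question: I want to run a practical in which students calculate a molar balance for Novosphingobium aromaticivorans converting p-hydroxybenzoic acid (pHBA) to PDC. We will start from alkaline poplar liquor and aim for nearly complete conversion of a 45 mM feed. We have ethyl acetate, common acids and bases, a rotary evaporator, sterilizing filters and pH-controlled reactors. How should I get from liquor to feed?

Best answer: Contamination is the familiar classroom worry, but your filters will sterilize the finished feed.

The harder part is that you must pull one acid out of a mixture and then neutralize it for living cells. Any other acid you collect also consumes base, whose cation stays in the feed. A method chosen for recovery alone can thus deliver plenty of substrate in an inhibitory brine.

The tempting route here is to extract at pH 2 and evaporate to an oil. That can cost about four ammonium ions per pHBA, probably through such carryover. At 45 mM you would have around 180 mM ammonium, well past the roughly 100 mM where conversion starts to suffer, and students would underestimate what the organism can do.

Extract at pH 5.5 instead, twice, with equal volumes of ethyl acetate. Although this is above pHBA's pKa, recovery can be just as good. That is known only for material first heated at pH 2 (121 °C, one hour), so rehearse with yours. Back-extract repeatedly into plain water until little more pHBA emerges, concentrate to about 75 mM, and neutralize with ammonium hydroxide, since sodium is more inhibitory. Have students confirm roughly one ammonium per pHBA, then dilute into medium with 50 mM glucose and keep reactor pHBA below 20 mM while feeding.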